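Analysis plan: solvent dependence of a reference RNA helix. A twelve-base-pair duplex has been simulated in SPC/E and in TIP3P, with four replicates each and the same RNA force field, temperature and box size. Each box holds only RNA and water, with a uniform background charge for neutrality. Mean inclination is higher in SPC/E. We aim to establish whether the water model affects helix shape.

Such differences usually arise from changing two things together, because each water model comes with its own ion parameters. The K⁺ paired with SPC/E binds the major groove and phosphates more, which can raise inclination and calls for exchanging ion sets between waters. Our boxes contain no ions, so that cause is absent. We will compare the waters directly, averaging inclination over the central eight pairs of each replicate. If the gap clearly exceeds the replicate spread, we will report it as a water-model effect under these ion-free conditions.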